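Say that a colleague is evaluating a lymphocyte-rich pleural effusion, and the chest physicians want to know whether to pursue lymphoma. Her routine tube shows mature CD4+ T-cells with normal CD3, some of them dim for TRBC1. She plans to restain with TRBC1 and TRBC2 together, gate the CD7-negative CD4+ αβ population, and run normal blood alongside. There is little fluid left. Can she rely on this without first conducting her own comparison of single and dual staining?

Yes. Dual staining resolves the artefactual dim subsets that TRBC1 alone produces in both benign and neoplastic samples. It shows each isoform directly, and she need not spend the fluid proving that again. Her gate is also sound, since it uses neither TRBC signal.

She should aim for about 100,000 cells, with at least 200 in the gate. Her normal blood should separate into two clean populations, and she should retitrate if it does not. She then divides TRBC2-positive by TRBC1-positive events. A result under 0.18 or over 5.7 indicates restriction, while a polytypic result gives no grounds for calling a clone.

Should the cells remain dim or show neither isoform, she should exclude γδ and NK cells, stain the other surface markers, then fix, permeabilise and stain both isoforms in the cytoplasm. Persistent absence is reported as TRBC loss.

Small clones also occur in people without T-cell malignancy. She should go ahead, and give the physicians any restricted population's isoform, size and phenotype, interpreted against the clinical picture.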